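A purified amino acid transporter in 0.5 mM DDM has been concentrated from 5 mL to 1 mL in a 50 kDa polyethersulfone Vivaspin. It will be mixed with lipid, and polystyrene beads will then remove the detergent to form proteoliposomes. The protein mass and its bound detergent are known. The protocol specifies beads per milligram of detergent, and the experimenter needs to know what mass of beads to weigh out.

The bead dose depends on how much DDM survived the spin, which micelle mass cannot predict. Despite its roughly 70 kDa micelles, dilute DDM passes almost freely through this device, although it accumulates in 50 kDa cellulose and 30 kDa polyethersulfone units. Calculate free detergent as initial × [1 + cf × (n − 1)], where n is the fold concentration and cf is an empirical retention factor, here about zero. This gives 0.5 µmol rather than 2.5. Add bound detergent and any supplied with the lipid, convert to milligrams, and scale the beads. Because factors are approximate and vary with starting concentration, assay the retentate if possible.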